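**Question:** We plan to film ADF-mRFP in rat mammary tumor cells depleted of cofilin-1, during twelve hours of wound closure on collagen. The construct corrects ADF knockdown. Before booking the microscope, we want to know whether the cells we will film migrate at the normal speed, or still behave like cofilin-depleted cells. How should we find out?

**Best answer:** A fusion covering for a different protein gives me pause, since an attachment may leave enough activity for one job and too little for another. Indeed, ADF-mRFP can rescue ADF depletion yet fail in cofilin-1 depletion where untagged ADF succeeds. Anyone claiming non-redundancy from such a failure must repeat it untagged.

That error, however, requires a conclusion about native ADF. You are asking about the very cells you will film, fusion included. If the tag limits rescue, that belongs in your answer.

So run the ordinary comparison with the construct you have. Measure wound closure in control cells, cofilin-depleted cells and depleted cells expressing ADF-mRFP, under your filming conditions, and take the speeds at face value.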